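A microbiologist tracking protein delivery into host cells would naturally put the reporter enzyme at the front of the protein, since export signals often lie at the back. Yet some proteins travel efficiently only with the opposite arrangement. The reporter possibly covers a signal or spoils folding, despite good expression.

A biochemist might equally choose the A2A adenosine receptor's long inner tail for a purification tag. A large tag there weakens signalling, probably by obstructing G protein coupling, although antagonist binding looks normal. In each case, a site chosen for a sensible reason proves unable to carry the load.

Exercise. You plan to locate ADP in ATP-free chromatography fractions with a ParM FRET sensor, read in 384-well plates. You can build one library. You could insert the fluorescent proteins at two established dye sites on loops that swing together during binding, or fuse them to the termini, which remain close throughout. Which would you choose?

Solution. The first option selects sites for their movement without asking whether they will still move when loaded. Large attachments can block contacts or upset folding while leaving plenty of protein to detect. The fluorescent proteins correspond to the reporter and the tag, and ParM's closure to delivery and signalling. Double insertion probably compromises folding or closure, so a poor harvest could be misread as showing that ParM makes a poor sensor.

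Unlike the earlier cases, relocation must also preserve a signal that depends on geometry. Fortunately, termini that barely separate can support good FRET responses, probably through fluorophore rotation. They can yield more hits than the loops, although only one insertion pair supports the comparison. Choose the termini, and do not count dye sites as validated for proteins. Screen every combination of five donors and five acceptors, native and circularly permuted, because winning pairs follow no clear pattern. Accept reproducible, opposing peak changes of either sign, and confirm reversible FRET by donor lifetime.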